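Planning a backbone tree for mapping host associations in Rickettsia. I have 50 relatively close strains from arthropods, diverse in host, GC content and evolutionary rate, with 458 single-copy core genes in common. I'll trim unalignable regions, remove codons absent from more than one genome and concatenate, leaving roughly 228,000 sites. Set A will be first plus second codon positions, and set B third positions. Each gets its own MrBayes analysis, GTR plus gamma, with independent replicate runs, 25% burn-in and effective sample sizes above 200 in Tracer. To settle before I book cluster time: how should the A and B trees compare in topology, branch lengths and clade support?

Set A will have about 152,000 sites, where most changes alter an amino acid and are constrained by selection. Set B will have about 76,000, where changes are mostly synonymous, so it should supply more variable sites despite being half the size. Both come from the same genes and share the same history.

Could saturation or GC differences make B group unrelated strains? That would need enough repeated substitution to overwhelm the inherited signal. Among relatively close strains, most branches should be short enough for GTR plus gamma to cope, and thousands of informative sites will outweigh modest compositional convergence. The deepest branches in B may be somewhat underestimated, but that is unlikely to rearrange the backbone.

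I expect the same or nearly the same topology from both sets, with any disagreements concentrated at very short internodes. Branch lengths should be strongly correlated, and roughly several times longer in B. Most clades should have posterior probabilities at or near 1 in both, with B perhaps resolving the closest strains better.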